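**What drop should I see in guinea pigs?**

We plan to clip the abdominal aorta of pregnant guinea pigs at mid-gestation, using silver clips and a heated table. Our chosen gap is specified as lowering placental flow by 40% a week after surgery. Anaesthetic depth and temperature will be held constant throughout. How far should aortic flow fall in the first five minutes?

**Best answer**

Drifting anaesthesia is the usual worry, but you are holding that steady. My concern is using a late reading to predict an early one, since bodies counteract disturbances in the meantime. In poisoned mice, blood markers of heart injury can rise and normalise before illness appears, probably because leakage subsides and the markers clear.

Your circulation gets a week to adjust, so I suspect the immediate fall will exceed 40%, and you could mislabel a severe restriction as moderate.

In rats, the customary 0.23 mm clip, associated with 40%, initially cuts distal aortic flow by about 85%, with compensation probably explaining milder tissue deficits later. Rats need roughly 0.43 mm for an acute 35–40%, but neither number transfers to guinea pigs. Put a transit-time probe below the clip site, record ten minutes before and five after, and adjust the gap in small steps.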